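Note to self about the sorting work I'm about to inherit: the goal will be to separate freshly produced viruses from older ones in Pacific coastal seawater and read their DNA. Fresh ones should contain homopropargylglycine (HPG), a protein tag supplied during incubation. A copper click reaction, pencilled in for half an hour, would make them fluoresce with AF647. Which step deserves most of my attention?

The dye coupling does. In seawater from the Pacific coast, a half-hour reaction can leave fresh viruses looking just like instrument noise, so I could discard the particles I want. Six hours gives them a stronger signal over a weaker background, and their DNA still amplifies and sequences. I'll use fresh reagents purged with argon and keep the tubes sealed, dark and at room temperature. My sorting threshold must come from an HPG-free sample reacted equally long. I'm writing six hours into the schedule for both tubes.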